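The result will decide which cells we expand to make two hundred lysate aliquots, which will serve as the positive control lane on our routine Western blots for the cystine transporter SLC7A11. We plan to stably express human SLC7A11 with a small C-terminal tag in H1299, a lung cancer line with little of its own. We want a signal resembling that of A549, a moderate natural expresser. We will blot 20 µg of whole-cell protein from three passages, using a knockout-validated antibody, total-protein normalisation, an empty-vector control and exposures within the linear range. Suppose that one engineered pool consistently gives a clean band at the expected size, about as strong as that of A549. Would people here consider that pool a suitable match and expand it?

A positive control lane has to show that transfer and detection worked, with a recognisable band that neither vanishes nor saturates at our usual exposure. Could the match to A549 be misleading on that score? With equal loading, total-protein normalisation and linear exposures, similar bands mean similar amounts of detectable antigen per microgram. The knockout-validated antibody establishes identity, and the empty vector shows how little H1299 contributes by itself.

The tag could alter trafficking or transport, or weaken recognition if the antibody binds near the C terminus. However, whole-cell lysate includes internal membranes as well as the surface, and a denatured control needs no transport activity. Any effect on recognition is already included in the signal we are matching. A small tag adds roughly one to three kilodaltons, so at most the band should sit slightly above the native one. SLC7A11 is also hydrophobic and can aggregate on heating, but that would produce smears or material near the wells, and a consistently clean band says our preparation is working.

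We might wonder whether the cells will tolerate expansion. Imported cystine is reduced at the expense of NADPH, so abundant SLC7A11 makes cells vulnerable when glucose runs out. Here we are aiming for moderate expression in ordinary culture, with no reason to starve them, so that vulnerability is unlikely to matter.

That leaves drift, since a pool contains cells with different expression levels. Two hundred single-lane aliquots at 20 µg come to 4 mg. At roughly 0.2 ng of protein per cell, we need about twenty million cells, or a few large dishes. Even five lanes per aliquot would add only two or three doublings. A signal that held across three passages is unlikely to shift much over so short an expansion, and drift ends at lysis.

Yes, we can confidently call that pool a suitable match. We should expand it and make the aliquots as planned.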